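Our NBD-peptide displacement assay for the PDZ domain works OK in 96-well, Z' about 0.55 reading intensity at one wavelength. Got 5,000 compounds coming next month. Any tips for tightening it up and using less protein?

I'd try a ratiometric read and black, low-volume, non-binding 384-well plates. NBD usually dims and shifts red on release, so compare bound and free spectra and pick bands on either side, roughly 520 and 570 nm. The ratio cancels much of the volume error, and 20 µL wells need a fifth of the protein of 100 µL wells. If the shift is small, try polarisation.

Keep peptide below Kd if signal allows, with protein giving 50 to 70% binding. Add 0.01% Tween-20, match DMSO throughout, spin the plates and read after a fixed 30 minutes.

Pilot with 16 wells each of DMSO and excess unlabelled peptide, aiming for Z' above 0.6. During the screen, read the compounds before adding probe to flag fluorescent ones.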